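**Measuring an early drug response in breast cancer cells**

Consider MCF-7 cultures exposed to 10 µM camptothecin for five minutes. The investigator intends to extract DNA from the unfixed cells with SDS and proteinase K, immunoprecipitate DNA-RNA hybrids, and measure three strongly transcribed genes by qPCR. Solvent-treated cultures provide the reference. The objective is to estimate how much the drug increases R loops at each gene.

Allow the DNA to reseal before lysis. Rinse away the drug with PBS, incubate all cultures in drug-free medium for 15 minutes at 37°C, and then add lysis buffer. Applied immediately, SDS denatures trapped topoisomerase I and leaves permanent nicks, which are thought to release nearby hybrids during extraction. Real increases consequently shrink or disappear. The solvent reference has few such nicks and cannot compensate. Because the interval rests on limited evidence, compare it with immediate lysis in the cells being used, expecting stronger induction after recovery.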